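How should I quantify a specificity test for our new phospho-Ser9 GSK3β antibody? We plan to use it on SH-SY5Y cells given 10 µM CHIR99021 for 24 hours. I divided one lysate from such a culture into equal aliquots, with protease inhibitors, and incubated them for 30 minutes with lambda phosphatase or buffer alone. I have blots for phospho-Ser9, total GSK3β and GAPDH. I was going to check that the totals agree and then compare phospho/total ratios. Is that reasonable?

Go ahead with the phospho/total ratio, and do expect total GSK3β to agree between aliquots.

That expectation becomes unsafe when CHIR99021-treated cultures are compared with vehicle cultures, because the drug can reduce how much GSK3β the cells contain and so inflate the ratio. All your aliquots came from a single lysate. Whatever the drug did to abundance happened before you divided it and applies equally to every tube. The phosphatase removes phosphate groups and leaves the protein in place.

I would work through it this way.

1. Choose unsaturated exposures within the linear range, and subtract local background consistently. Make sure you measure the β band, since GSK3α runs slightly higher.
2. Confirm that total GSK3β agrees between conditions to within the scatter of duplicate lanes. GAPDH provides a second check on loading.
3. Calculate R = phospho-Ser9/total GSK3β for each lane.
4. Calculate the fraction of signal remaining as R with phosphatase divided by R with buffer alone.
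5. Repeat with fresh aliquots, ideally adding a tube containing both the enzyme and phosphatase inhibitors, which should preserve the signal.

A phospho-dependent antibody should give a clear band in the buffer control and lose most or all of it after phosphatase treatment, while the total band holds steady. That demonstrates dependence on phosphorylation, although it does not by itself prove that Ser9 is the site recognized.

If the total band weakens, look for a pipetting error, uneven transfer or proteolysis, and rerun the test. The earlier drug exposure cannot explain a difference between these tubes. If the phospho band persists, check that the reaction contained manganese and that your lysis buffer was free of phosphatase inhibitors before blaming the antibody.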